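Dear colleague,

When stress weakens the signal by which we recognise something, we can count it as missing while it is still there. Some blood analysers identify neutrophils by staining an enzyme inside them. Even gentle isolation makes the cells release that enzyme, so some stain weakly and are logged as another cell type. The neutrophil count drops, although a channel that reads nuclei is unaffected. Any tally that depends on brightness is open to this, which brings me to your plan.

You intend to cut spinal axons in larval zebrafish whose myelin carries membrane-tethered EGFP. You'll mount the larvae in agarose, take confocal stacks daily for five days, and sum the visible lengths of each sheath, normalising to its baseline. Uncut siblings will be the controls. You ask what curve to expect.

Your EGFP corresponds to the enzyme stain, and cutting to isolation, though here the signal may fade simply because membrane thins. I suspect your curve will fall faster than the myelin disappears, while the controls look perfect.

In mouse cortex, axonless sheaths can persist as bright pieces joined by dim membrane that two-photon imaging detects and confocal can miss, probably inflating the loss. Fish may differ, so image injured and healthy sheaths both ways in one session. A confocal shortfall confined to injured sheaths would confirm the problem. If it appears, use two-photon at 920 nm throughout, and include the dim connections in every length.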